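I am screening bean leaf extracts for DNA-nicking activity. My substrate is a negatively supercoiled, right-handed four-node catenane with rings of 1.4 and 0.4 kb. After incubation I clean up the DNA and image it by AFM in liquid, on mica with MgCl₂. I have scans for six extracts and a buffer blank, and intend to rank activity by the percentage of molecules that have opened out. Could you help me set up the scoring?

That ranking could come out upside down, because nicking can make this substrate look more bunched.

On mica with Mg²⁺, small supercoiled rings lose most of their plectonemic crossings as writhe shifts into twist, so intact substrate can lie open. Meanwhile, right-handed linking induces positive writhe in the larger ring. Once nicked, that ring readily folds into a positive loop encircled by its partner. Negative supercoiling opposes the fold.

1. Prepare intact and deliberately nicked catenane standards, and verify them on a gel.
2. Image both in your assay's deposition buffer, along with nicked and supercoiled unlinked plasmids. If the supercoiled plasmid keeps few crossings, expect active extracts to increase clustering.
3. Count crossing regions and the branches leaving each. Assign open, taut, bow-tie, clustered or unclassified shapes before rejecting anything as untraceable.
4. If the standards differ clearly, estimate the nicked fraction as (C − Cs)/(Cn − Cs), where C, Cs and Cn are the clustered fractions of the sample, supercoiled standard and nicked standard.

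Evidence for the reversal covers only one catenane geometry, so let your standards settle the direction.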